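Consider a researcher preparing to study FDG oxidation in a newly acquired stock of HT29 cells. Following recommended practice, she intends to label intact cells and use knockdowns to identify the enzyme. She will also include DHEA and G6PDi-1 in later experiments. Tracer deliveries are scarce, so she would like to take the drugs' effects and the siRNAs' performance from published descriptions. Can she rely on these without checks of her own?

The design is sound, but results differ between laboratories, so she must establish the drugs' direction in her own cells and medium. She must also confirm her knockdowns, since a failed transfection can make a contributing enzyme look irrelevant.

The response to prepare for is counterintuitive. In HT29, both G6PD inhibitors increase FDG uptake and the proportion of radioactivity in its oxidised products, FD-PGL/PG1. With no drug present, G6PD knockdown reduces that proportion by around two thirds, and H6PD knockdown leaves it much the same. Greater tracer supply, slower product removal and substrate-dependent drug action are all possible reasons for the increase. A cheap lysate test with glucose-6-phosphate is no substitute for labelling, because it can show strong inhibition while the cellular peak grows.

**Establishing the direction.** Prepare matched cultures, initially in 1 g/L glucose. Add vehicle, 100 µM DHEA or 50 µM G6PDi-1, either with the tracer or 1 h ahead of it. Label for 1 h, wash, and determine uptake per cell. Separate the extracts by radio-HPLC and express FD-PGL/PG1 as a proportion of total radioactivity.

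**Reading the outcome.** A decrease means that the conventional expectation holds for that drug and model. An increase disqualifies the peak as a measure of inhibition there, without proving that inhibition failed. A flat result is inconclusive until the drug is shown to be active and the peak lies well above background.

**Identifying the enzyme.** Transfect separate cultures with 12.5 nM siRNA pools against G6PD or H6PD, and include a non-targeting control. Verify depletion by immunoblot, label at 72 h without inhibitors, and compare each oxidised proportion with the control's.

To conserve tracer, she should transfect three days before a delivery and run the drug check and the knockdowns from the same batch.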